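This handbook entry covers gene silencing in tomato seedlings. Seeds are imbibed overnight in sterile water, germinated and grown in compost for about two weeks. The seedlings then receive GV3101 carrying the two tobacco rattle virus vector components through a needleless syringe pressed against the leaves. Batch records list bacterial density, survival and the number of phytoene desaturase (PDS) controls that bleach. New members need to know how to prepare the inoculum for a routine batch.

Use the customary OD600 of 1.0. Much lower densities are often needed when germinated seeds are bathed in bacteria for hours, but our overnight step contains only water, and inoculation takes seconds per leaf.

1. Grow each strain at 28°C with its antibiotics for about 24 hours, so that the plasmids are retained.
2. Collect the cells into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, which induces the DNA transfer machinery.
3. Set both suspensions to OD600 1.0 and combine equal volumes, because silencing requires both components. Allow about three hours at room temperature for induction.
4. Press the mixture gently into the leaf undersides, since crushed tissue supports delivery poorly.
5. Treat PDS and empty-vector plants at the same density, to distinguish silencing from the effects of inoculation.
6. Keep the plants near 21°C, which favours silencing with this vector, and inspect new leaves after two to three weeks.
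7. Quantify the target transcript by RT-qPCR, because a tally of bleached controls does not show the depth of knockdown.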